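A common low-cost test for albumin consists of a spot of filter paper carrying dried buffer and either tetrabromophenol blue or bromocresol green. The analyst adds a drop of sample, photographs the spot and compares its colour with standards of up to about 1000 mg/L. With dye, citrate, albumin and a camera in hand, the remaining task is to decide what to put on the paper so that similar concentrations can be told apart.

Begin about one pH unit above the conventional recipe. Solution chemistry suggests staying below the dye's pKa to keep the blank yellow, but on paper this can leave the calibration two to three times shallower than it need be. The reason is unsettled, although a rewetted spot need not have the pH of the stock buffer, particularly when dye outweighs buffer.

1. For tetrabromophenol blue, use 5–10 mM dye and 100–250 mM citrate at pH 4. Dry them separately, since premixing costs sensitivity. For bromocresol green, use 2.5 mM dye in 10 mM citrate at pH 5.

2. Prepare further papers one pH unit above and below. Calibrate all three in triplicate in one session, reading the red channel after 15 minutes.

3. Fit intensity against concentration. Compare slope, linear range and detection limit, which is 3.3 × (standard deviation of the intercept) / |slope|. A tinted blank alone is no reason to reject a condition. Higher pH is not always better, as bromocresol green at pH 6 may be steep over only a narrow range.

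4. Vary the citrate concentration. Excess buffer can halve the tetrabromophenol blue slope, although very weak buffer shortens its range. Bromocresol green can flatten at 50 mM and curve at 100 mM. Recheck pH after any large change.

5. Compare standards in saline with standards in the sample matrix. A buffered sample can overpower the dried citrate and read falsely high. If this happens with tetrabromophenol blue in urine, try 500 mM citrate at pH 4, or drop to pH 3. Confirm accuracy with spiked samples.

The evidence is limited to bovine albumin on backlit cellulose, and slopes can vary twofold between series, so let your own comparison decide. Do not assume the same shift for other supports or for reagents such as pyrogallol red–molybdate.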